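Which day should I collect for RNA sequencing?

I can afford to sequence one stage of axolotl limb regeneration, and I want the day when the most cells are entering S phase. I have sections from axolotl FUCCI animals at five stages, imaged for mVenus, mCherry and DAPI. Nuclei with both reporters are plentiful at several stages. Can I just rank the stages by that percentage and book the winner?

That ranking could select a day rich in cells preparing to divide. Axolotl FUCCI shows both colors at G1/S and again from late G2 through mitosis, because the Cdt1-mVenus probe comes back before division. Your present percentages mean "G1/S or G2/M."

Before booking, repeat the candidate stages with EdU.

1. Keep EdU available for a long period ending at fixation. This is the choice that matters most. It must outlast G2 plus M, yet end before labeled daughters reach another G1/S. Spinal cord needs roughly 9 hours for G2 plus M, which is only a starting guess for limb. A quick pulse fails because one group has yet to replicate detectably and the other has finished.
2. Use DAPI to pick out condensed mitotic chromatin, and count those cells separately.
3. Call the remaining mVenus-only nuclei G0/G1 and mCherry-only nuclei S/G2. Leave dark nuclei unassigned, and look for silencing or signal loss if there are many.
4. Validate the timing. Mitoses and most mCherry-only nuclei should contain EdU, and almost no mVenus-only nuclei should. Unlabeled mitoses call for a longer pulse, while many labeled mVenus-only nuclei call for a shorter one.
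5. Score double-positives without EdU as G1/S and those with EdU as G2/M.
6. Multiply each stage's double-positive fraction by its own EdU-negative share, and rank those products.

For example, if a fifth of nuclei were double-positive and half of those lacked EdU, only a tenth would be at G1/S. If you also want a synchronized population, look for a brief peak as G0/G1 falls, followed by rising S/G2 and mitosis.

Labs have had mixed results on the second window, and the split in limb is not established. Film some of your own cells from one division to the next to confirm it.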